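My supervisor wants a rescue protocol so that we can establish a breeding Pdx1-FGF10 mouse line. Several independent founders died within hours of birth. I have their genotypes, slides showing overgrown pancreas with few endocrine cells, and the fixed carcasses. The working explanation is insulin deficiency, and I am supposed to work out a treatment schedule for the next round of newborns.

Any rescue depends on why they died, and so far we've only looked where the promoter is advertised to work. Lung also comes from foregut, responds strongly to FGF10 and briefly makes a little PDX1. This cargo seems to hold those early cells in place. I should expect severe lung malformation in something like half of founders, and insulin would not repair that.

So I'll open the stored chests first. I'll embed all five lobes individually, because the damage can sit in just one, and cut through each at several levels. Postmortem changes may muddy things, so I'll also request an E18.5 collection. There I can look for enlarged lobes with widely separated tips, and confirm local transcription by transgene-specific RT-PCR and in situ hybridization. Nontransgenic littermates will be the baseline.

The frequency is poorly pinned down, so I'll count our own affected founders. Abnormal lungs wouldn't exclude a metabolic problem, but if they recur, I'll propose an inducible construct before spending animals on insulin schedules.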